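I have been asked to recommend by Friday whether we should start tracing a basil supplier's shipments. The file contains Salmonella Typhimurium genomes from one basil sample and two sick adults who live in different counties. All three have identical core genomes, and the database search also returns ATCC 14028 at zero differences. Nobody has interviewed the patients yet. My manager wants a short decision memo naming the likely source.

Descendants of ATCC 14028 live outside laboratories with core genomes that can be indistinguishable from the stocks in laboratory freezers. I therefore cannot dismiss these results as stray control material. Nor can I blame the basil, because identical genomes of this lineage turn up in unrelated places.

For each patient I need to consider a contaminated or swapped specimen, a laboratory-acquired infection, and ordinary acquisition from food, animals or the environment. The basil result needs its own verification.

My first calls go to every laboratory that touched the samples. Which controls do they really use, and when were those cultures open? A shared bench session would make contamination plausible. If the strain was never there, it becomes unlikely.

Interviews should start today too. I need food and animal exposures, including basil, as well as laboratory jobs, practical classes, household contacts and transport of biological waste. Finding no laboratory connection would not make a culture false.

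Next I will compare the full assemblies with the reference and the rest of the cluster, leaving out contaminating DNA and sequencing controls. An engineered transposon or marker would point to a laboratory. A newly acquired natural plasmid or prophage would lean towards time outside. Most likely I will find neither and be no further on.

I will also review the cluster's sources, dates and locations, confirming key records with their submitters. Independent recoveries where the strain is not used would support real circulation.

Finally, I will request independent testing of fresh stool and unopened basil, or failing that, reculture of the originals. Sequencing these isolates again cannot show how they reached the plates.

Unless that evidence arrives first, Friday's memo will retain two provisional cases and say that the lineage occurs in both stocks and real infections, with the source unresolved. Confirmed basil contamination and shared exposure would justify tracing shipments.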